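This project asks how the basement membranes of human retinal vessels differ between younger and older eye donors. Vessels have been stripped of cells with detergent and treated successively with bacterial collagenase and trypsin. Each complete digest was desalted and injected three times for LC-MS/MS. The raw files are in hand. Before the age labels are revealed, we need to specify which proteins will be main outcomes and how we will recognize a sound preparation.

Collagen IV will be a main outcome alongside the laminins. Relegating it because a tryptic search misses collagenase fragments would confuse sequence coverage with signal. It remains prominent in complete digests, possibly because its resistant NC1 domains supply intense peptides.

We will search with trypsin specificity and sum peptide peak areas by protein. After excluding cellular contaminants, we will compute 100 × protein area / total matrix area, average the injections for each donor, and compare age groups by chain and by family.

We anticipate that combined collagen IV will contribute roughly 13–21%, several times the share of nidogen 1, without necessarily ranking first. This range has narrow support and will not serve as an exclusion rule.

A sound preparation should show collagen IV α1:α2 near 2:1 and broadly similar laminin α5, β2 and γ1 signals. Our replicate scatter will set the tolerances before unblinding. Weak collagen IV will trigger a review of solubilization records and NC1 peptide traces. All values will be reported as signal shares, since we have no absolute standards.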